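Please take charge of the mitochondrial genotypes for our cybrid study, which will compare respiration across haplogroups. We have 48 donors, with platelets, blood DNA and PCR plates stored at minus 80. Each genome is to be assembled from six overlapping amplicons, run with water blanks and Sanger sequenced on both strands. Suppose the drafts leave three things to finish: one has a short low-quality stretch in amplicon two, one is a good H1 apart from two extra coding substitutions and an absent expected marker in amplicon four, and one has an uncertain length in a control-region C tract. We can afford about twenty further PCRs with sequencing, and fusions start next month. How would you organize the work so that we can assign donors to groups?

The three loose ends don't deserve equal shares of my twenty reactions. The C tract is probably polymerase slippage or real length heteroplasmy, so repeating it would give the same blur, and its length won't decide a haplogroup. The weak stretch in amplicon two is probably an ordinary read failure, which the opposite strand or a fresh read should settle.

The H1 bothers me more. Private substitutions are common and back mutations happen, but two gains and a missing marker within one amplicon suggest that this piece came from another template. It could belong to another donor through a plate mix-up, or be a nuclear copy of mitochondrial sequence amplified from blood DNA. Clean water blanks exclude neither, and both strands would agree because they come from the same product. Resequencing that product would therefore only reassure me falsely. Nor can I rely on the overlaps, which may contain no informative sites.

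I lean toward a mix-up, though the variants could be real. A mismatch, however, doesn't say which side is foreign. What actually ties the H1 fragments to this donor? They rest on the same labeling that I now doubt. Usually the lone fragment would be the intruder, but if it was amplified separately, it might be right while the rest came from somebody else. Since haplogroup is the variable we are comparing, that possibility deserves an extra reaction.

From freshly extracted platelet DNA, I'll sequence all of amplicon four and a second amplicon containing sites that distinguish H1 from the lineage four suggests. Should only four change, I'll replace it. Should the second change, I'll discard the draft and resequence all six. If neither changes and one lineage explains both, the variants can stand. I'll search the other drafts for the source of any foreign sequence and retest that donor too. This leaves room to repeat amplicon two, and the C tract can stay unresolved. Everyone else joins a group now, while these donors wait for their results.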